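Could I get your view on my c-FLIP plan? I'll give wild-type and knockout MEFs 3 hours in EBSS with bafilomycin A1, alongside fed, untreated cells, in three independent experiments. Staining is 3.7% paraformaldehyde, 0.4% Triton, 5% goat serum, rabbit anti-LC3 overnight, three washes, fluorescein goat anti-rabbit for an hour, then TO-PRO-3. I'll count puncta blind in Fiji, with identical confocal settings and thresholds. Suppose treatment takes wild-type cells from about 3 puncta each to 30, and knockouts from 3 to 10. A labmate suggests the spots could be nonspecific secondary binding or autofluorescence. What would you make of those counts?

I'll follow the LC3 from cell to count. Starvation converts cytosolic LC3-I to membrane-bound LC3-II, and bafilomycin stops lysosomes from destroying it, so three hours of production accumulates. Paraformaldehyde fixes it, and Triton may then extract some, costing you dim puncta. But both genotypes get the same detergent, and a tenfold wild-type rise shows that plenty survives.

Next come the antibodies and imaging, where your labmate's spots could enter. Secondary aggregates or sticky sites should appear about equally in fed and treated cells, so the fed counts cap that contribution at roughly 3 per cell. Autofluorescent material could build up in blocked lysosomes, but to explain the gap it would have to supply 20 extra above-threshold spots in wild-type cells within three hours. That is implausible in MEFs, whose autofluorescence is usually faint beside LC3 staining. A treated coverslip without primary antibody would show this directly, though I wouldn't expect it to alter the reading.

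I would take the counts as real LC3 accumulation. Wild-type cells gain 27 puncta and knockouts gain 7, about a quarter as many. With degradation blocked in both, that supports reduced autophagosome formation in the c-FLIP knockouts under starvation.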